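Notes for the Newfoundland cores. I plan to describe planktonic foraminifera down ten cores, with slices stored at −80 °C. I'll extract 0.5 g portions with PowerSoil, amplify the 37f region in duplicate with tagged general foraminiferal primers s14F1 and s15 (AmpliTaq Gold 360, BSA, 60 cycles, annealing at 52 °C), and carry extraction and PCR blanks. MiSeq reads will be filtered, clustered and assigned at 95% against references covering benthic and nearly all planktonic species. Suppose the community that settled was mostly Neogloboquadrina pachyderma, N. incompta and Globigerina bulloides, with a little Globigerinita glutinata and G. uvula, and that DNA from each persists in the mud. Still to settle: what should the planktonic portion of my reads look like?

For reads to mirror the settled community, all five species must amplify comparably. General foraminiferal primers suit benthic and most non-spinose taxa, but spinose planktonic species have exceptionally fast-evolving ribosomal genes, divergent even in normally conserved regions. Globigerina bulloides is the one spinose species here, so it is the likeliest to be poorly primed, while competing with abundant, well-matched benthic DNA. As a rough illustration, amplifying 20% less per cycle gives a thousandfold deficit over 30 cycles. Annealing at 52 °C tolerates some mismatch, but running 60 cycles cannot restore proportions once competitors have driven the reaction to plateau. Duplicates share the bias, and good references cannot recover an unamplified sequence.

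Amplicon length and gene copy number add a second distortion. Fragmented sedimentary DNA favours short targets, which should benefit the microperforate Globigerinita species. This could plausibly change the rank order, although it is unlikely to erase the abundant Neogloboquadrina.

The planktonic reads should therefore consist mainly of N. pachyderma, N. incompta, G. glutinata and G. uvula, with the last two probably overrepresented and G. bulloides absent or nearly so, despite its DNA being present. That gap should not be read as ecological absence or poor preservation. Before processing the cores, both primers should be aligned against local G. bulloides genotypes and tested on a mock mixture to establish the size of the deficit. Recovering that species will probably require a separate short assay targeting it, with shell counts supplying relative abundances.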